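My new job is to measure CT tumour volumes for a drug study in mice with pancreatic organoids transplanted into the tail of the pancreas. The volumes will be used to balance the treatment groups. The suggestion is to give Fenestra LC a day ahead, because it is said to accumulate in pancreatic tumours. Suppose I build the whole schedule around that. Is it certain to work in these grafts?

A rushed set of volumes could be wrong because I had assumed that grafts take up the agent as spontaneous tumours do. The uptake is known for primary tumours in KPC mice on SARRP cone-beam CT. That gives me a good reason to try it in transplants, but no guarantee.

A rushed check could mislead me too. In KPC mice, this liver agent shows vessels at one hour while the tumour remains ill defined, yet by 24 hours the tumour is bright in patches. If I judged it in a single afternoon, I might throw away something useful. Plain CT is a poor fallback, since pancreatic tumour merges with the organs around it.

I will therefore take a few mice whose grafts are confirmed by ultrasound and scan them before injection. On our cone-beam system I can use 60 kV, 0.8 mA and 1440 projections, at around 6 cGy each time. Next I will give Fenestra LC by tail vein, beginning with the supplier's dose, and repeat the scan 24 hours later.

I expect bright liver and spleen, so I must recognise those by shape and position, especially with the spleen so near the graft. I will look for an unevenly enhancing mass and trace all of it. Keeping just the bright pixels could make a large, partly dim tumour seem small and unbalance my groups. I also cannot assume that all bright tissue is cancer.

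Then I will excise each tumour and scan it next to liver, kidney and the tissue that surrounded it. I need the enhancement to correspond to the graft and to distinguish it from its neighbours. For any later repeat imaging, I will look for leftover contrast before redosing, as it can last at least six days in KPC tumours.

I will book this small check now, and commit the study to day-before injections only when the grafts pass it.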